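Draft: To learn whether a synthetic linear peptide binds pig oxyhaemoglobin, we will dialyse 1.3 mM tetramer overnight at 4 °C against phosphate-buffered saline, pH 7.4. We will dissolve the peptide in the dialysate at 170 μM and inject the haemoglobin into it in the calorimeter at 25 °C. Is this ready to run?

Comments: The dialysis leaves a reactive component unchecked for hours, and reactions continue whatever a step is intended for. In DNA work, a polymerase left in during primer digestion can build those primers into unwanted duplexes.

Here, oxyhaemoglobin keeps generating oxidants. That is probably why the human protein, dialysed overnight at millimolar strength without reductant, can falsely show no binding. Pig haemoglobin may do likewise, so revise first.

1. Add fresh 1 mM β-mercaptoethanol to the dialysis buffer.
2. Use that dialysate for the peptide and a full haemoglobin-into-buffer blank.
3. Before accepting a flat trace, titrate 600–800 μM peptide into 20–40 μM freshly gel-filtered haemoglobin in matching buffer.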